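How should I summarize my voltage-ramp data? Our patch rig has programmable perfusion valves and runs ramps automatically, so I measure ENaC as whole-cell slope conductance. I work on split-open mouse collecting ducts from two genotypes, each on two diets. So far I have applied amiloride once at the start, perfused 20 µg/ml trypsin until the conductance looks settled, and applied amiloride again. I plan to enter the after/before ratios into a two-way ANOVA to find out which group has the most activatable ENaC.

Those ratios could make a strong response look modest and an absent response look real. Trypsin's effect in these tubules usually peaks within 3–5 minutes and then fades, probably because channels are degraded, so a trace that looks settled may be well past its maximum. Collecting duct ENaC activity also climbs without any enzyme. The longer you wait on a sluggish cell, the more of that climb you credit to trypsin. Measuring conductance avoids neither problem.

Program one schedule for every cell, so that the drift can be measured and subtracted.

1. Put 2 µg/ml soybean trypsin inhibitor in all trypsin-free bath solutions to prevent premature activation by carryover.
2. Cycle 4 µM amiloride off and on every two minutes throughout, after confirming that your valves achieve complete washout.
3. For each cycle, take the conductance just before amiloride returns and subtract the blocked conductance. Call this ΔG, and always fit the same voltage range.
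4. Collect two baseline cycles. The second, at −1 minute, is your reference.
5. At time zero, introduce trypsin in both solutions. Read at +3 minutes however the trace looks, and continue cycling past 5 minutes.
6. Run the identical program with a mock exchange in separate cells for each genotype, diet and segment.
7. Compute R = ΔG(+3)/ΔG(−1). From each treated cell's R, subtract the mean R of its matching mock cells.

Compare your groups on these corrected effects, and show absolute conductances too, since small baselines make ratios noisy. When you overlay treated and mock time courses, activation should stand out as a fast rise above a slow one.

The timings rest on one laboratory's experience and have not been tested against plateau readings. If your pilots peak elsewhere, move the reading for all groups before collecting data.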